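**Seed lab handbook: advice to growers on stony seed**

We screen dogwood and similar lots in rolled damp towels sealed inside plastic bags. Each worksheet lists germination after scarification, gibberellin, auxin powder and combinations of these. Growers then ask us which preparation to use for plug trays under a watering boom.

1. Treat the towel ranking as provisional. Bags retain chemicals that trays lose through drainage, so gibberellin alone may win here and fail there.
2. Retain scarification and auxin even if they scored badly, because together with gibberellin they may succeed in mix.
3. Put untreated seed, each single treatment, scarification plus gibberellin, and all three under the boom, about 70 seeds each. Evidence across species is thin, so check directly.
4. Wait at least two months, since emergence is slow, then recommend whichever gives the most live seedlings per seed sown.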